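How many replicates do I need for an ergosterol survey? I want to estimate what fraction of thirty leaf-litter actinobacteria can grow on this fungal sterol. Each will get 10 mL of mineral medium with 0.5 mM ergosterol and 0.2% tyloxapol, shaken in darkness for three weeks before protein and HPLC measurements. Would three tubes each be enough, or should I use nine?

**Best answer**

Notice that all nine tubes would repeat one condition, imposed on thirty unlike candidates. Those that it suits badly will underperform every time, so replication only makes the error look convincing. An RNA-making enzyme that prefers mild acidity looks poor in the customary alkaline buffer however often you assay it.

Here the shared choice is tyloxapol, and your fraction could be an underestimate. I can only suspect this for ergosterol, but with cholesterol and testosterone the carrier needed depends on the strain–steroid pair, and one carrier won't reliably replace another. The reason is unknown, and solubility and growth on other steroids are no guide.

Spend your nine tubes as three sets of three: no carrier, 0.5–1.5% methyl-β-cyclodextrin, and your tyloxapol, at levels each strain tolerates. Add inoculated sterol-free and uninoculated sterol controls for each set. Count a strain if any set reproducibly shows net protein gain with ergosterol removal, and score a negative only after all three fail.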